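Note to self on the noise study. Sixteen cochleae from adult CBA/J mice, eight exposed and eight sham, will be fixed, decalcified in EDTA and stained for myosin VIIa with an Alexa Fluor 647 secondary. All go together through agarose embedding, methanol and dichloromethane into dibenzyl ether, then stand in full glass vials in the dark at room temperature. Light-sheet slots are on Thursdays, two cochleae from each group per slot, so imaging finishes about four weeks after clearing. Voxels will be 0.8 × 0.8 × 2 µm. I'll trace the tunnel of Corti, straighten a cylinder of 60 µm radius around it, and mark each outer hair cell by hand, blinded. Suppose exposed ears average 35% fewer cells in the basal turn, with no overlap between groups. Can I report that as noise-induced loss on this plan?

Four weeks in dibenzyl ether raises the question of fading, but Alexa Fluor 647 is generally stable for much longer in this solvent when kept dark in full vials. Each slot also contains two ears from each group, so storage time is matched. Even if the last session lost a fifth of its countable cells, both groups would lose that fraction and their ratio would be unchanged. Shared processing likewise removes clearing batch as an explanation.

Sampling is adequate for counting. Mouse outer hair cells are typically spaced about 8 µm apart, and an assumed 20% linear shrinkage leaves about 6 µm, or eight pixels laterally and three planes axially. The optical section may be thicker than the step, but merging would have to conceal a third of the cells selectively in exposed ears, which is implausible with blinded manual marking of orderly rows. Shrinkage itself changes spacing without changing the number in an anatomically defined turn.

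The cylinder deserves more thought, because excluding one of three rows would remove 33%, almost exactly the supposed effect. However, the outermost row in the mouse base typically lies within about 30 to 45 µm of the tunnel centre, and shrinkage brings it closer. Noise can collapse the tunnel, but the trace would have to stray by roughly 20 µm or more along nearly the whole turn in the exposed ears. Neighbouring hair cells constrain its position, and a row running out of the volume would be conspicuous during marking. Local tracing errors cannot plausibly supply the deficit.

Myosin VIIa is a well-established marker of surviving hair cells, including damaged ones, so wholesale loss of staining in living cells is unlikely. CBA/J mice have little early age-related loss, and the shams account for that background. Complete separation of eight against eight has a two-sided chance probability of about 1 in 6,400, assuming one cochlea per mouse.

The result can be reported with high confidence as noise-induced outer hair cell loss in the basal turn, and the plan can proceed as written.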